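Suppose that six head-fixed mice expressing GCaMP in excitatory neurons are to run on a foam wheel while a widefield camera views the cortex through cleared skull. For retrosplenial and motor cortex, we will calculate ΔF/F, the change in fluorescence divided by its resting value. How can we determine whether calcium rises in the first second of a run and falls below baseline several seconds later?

Write the measured fluorescence as F = F₀(1 + c)(1 + a), where F₀ is resting brightness, c is the fractional change due to calcium, and a is the fractional change from everything else. For small changes, ΔF/F ≈ c + a.

Reading ΔF/F as calcium assumes that a is negligible. Yet through cleared skull, a rises quickly at running onset and then slowly falls, mimicking activation followed by suppression. A glass window largely eliminates the rise but leaves the fall.

One trace cannot determine two unknowns. GFP does not sense calcium, so for GFP, c = 0 and ΔF/F ≈ a. Therefore, image two or three GFP-only mice with the same preparation, expression pattern, optics and running behavior. Process them identically, and plot each region's onset average before and after correction.

Subtraction gives c ≈ ΔF/F(GCaMP) − ΔF/F(GFP), but only approximately, because brightness and background differ between groups. A small remainder could reflect that mismatch.

Judge the first second and the later period separately. Withhold the claim where the corrected responses are comparable, and conclude that calcium changed where GCaMP clearly exceeds GFP.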